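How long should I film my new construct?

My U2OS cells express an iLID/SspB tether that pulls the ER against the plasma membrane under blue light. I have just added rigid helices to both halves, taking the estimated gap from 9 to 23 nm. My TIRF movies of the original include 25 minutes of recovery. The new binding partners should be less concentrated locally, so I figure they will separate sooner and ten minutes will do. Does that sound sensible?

Film for longer than before. Local concentration predicts the wrong order here: lengthening a rigid spacer makes contacts appear faster, spread into larger islands, dissolve more slowly and level off further above baseline. Extra reach may engage more tethers, though that is unproven.

Match expression and illumination, then follow recovery with non-activating light until contact area flattens. Fit A(t) = P + (A_peak − P)exp(−k_off·t), leaving the plateau P free. Compare both P and the half-time, ln2/k_off, between constructs, and let that pilot set your movie length.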